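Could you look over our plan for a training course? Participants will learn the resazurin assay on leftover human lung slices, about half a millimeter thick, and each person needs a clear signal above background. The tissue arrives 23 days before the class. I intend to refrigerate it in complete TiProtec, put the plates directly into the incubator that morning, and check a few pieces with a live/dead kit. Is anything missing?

Prepare the TiProtec without its two iron chelators, deferoxamine and LK 614. After 23 days and warming in the same liquid, they could cost your class half or more of the remaining signal, and your kit would miss this because the membranes stay intact. This advice rests on little evidence, so rehearse with one donor's spare slices in both versions. Wait the full 23 days, warm for three hours at 37 °C, and choose whichever retains more of the fresh, blank-corrected resazurin signal. Expect a little over half at best.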